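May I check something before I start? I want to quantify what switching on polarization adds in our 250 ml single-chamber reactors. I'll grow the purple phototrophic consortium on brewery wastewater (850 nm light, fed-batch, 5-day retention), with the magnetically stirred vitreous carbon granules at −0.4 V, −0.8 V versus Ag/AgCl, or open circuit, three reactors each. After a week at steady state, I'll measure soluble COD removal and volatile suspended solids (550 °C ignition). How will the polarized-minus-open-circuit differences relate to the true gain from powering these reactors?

Let's write down what each side of the subtraction contains. Both have light, wastewater, consortium and stirred conductive granules. Even at open circuit, those granules might pass electrons between microbes. But that is part of what this reactor does with the power off, so it belongs in our baseline, however large it is. We would need an inert-granule control only to ask what conductivity itself contributes.

Next, stirring can grind off carbon fines, and any that burn at 550 °C will count as volatile solids. Does that cancel? With matched granules and stirring, abrasion should be similar, and these cathodic potentials should not appreciably corrode vitreous carbon. We therefore expect a shared offset, which drops out of absolute differences, although it could dilute a percentage gain.

Finally, polarization might shift biomass between the liquid and the granules. To distort our comparison, attached biomass would need to keep accumulating at a rate comparable to the gain in output. On colliding, nonporous granules at steady state, growth should be roughly balanced by shedding, so that term is probably small.

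We can therefore expect polarized minus open circuit to be a fair estimate of the true gain in soluble COD removal and suspended biomass at each potential. We should report absolute differences, converting solids to daily output using the volume withdrawn. Because there is one chamber, the gain includes counter-electrode reactions and any hydrogen or pH effects, all of which properly count as consequences of switching on the power.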